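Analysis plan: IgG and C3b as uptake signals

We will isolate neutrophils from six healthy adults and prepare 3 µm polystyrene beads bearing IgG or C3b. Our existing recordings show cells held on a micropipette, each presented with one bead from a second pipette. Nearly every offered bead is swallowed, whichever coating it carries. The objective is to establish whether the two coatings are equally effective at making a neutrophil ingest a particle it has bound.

The primary endpoint will be the internalized fraction of cell-associated beads in freely mixed suspension. The recordings will serve only to describe mechanics, because C3b can match IgG on a pipette yet leave many bound beads outside in suspension. Forced contact is a possible but unproven cause.

Beads will carry a covalently attached Atto647 oligonucleotide and matched opsonin densities, titrated below the uptake plateau. Unopsonized beads will be included. We will shake about ten beads per cell in serum-free medium at 37°C for 15 minutes, then chill and split each sample. One half will receive buffer, and the other the complementary oligonucleotide carrying BlackBerry Quencher at 1 µM final. Both will be fixed after ten minutes on ice.

Flow cytometry will give the background-subtracted mean fluorescence of all neutrophils with quencher (Q) and without (U). Separately gated free beads will give r, their quenched-to-unquenched ratio. We will compare (Q/U − r)/(1 − r) within donors, assuming ingestion leaves brightness unchanged, and confirm bead location by confocal microscopy.

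Percent-positive cells will not determine the ranking, since one ingested bead keeps a cell positive.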